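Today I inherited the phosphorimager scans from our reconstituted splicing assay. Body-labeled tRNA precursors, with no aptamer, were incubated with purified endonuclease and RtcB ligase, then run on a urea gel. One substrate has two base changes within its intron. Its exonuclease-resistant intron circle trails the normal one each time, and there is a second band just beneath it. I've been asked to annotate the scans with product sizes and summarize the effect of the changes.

My first instinct is to interpolate sizes from the markers, but those are linear and these products are closed. Even comparing circle with circle is risky. Either may hold some structure in urea, and two changed bases could be enough to alter how it travels. Detecting radioactivity instead of fluorescence doesn't change that, and repeatability doesn't distinguish shape from length. The lower band could even have the same junction as the upper one.

So I need the junctions before I assign sizes. I'll repeat the reactions, elute the normal circle and each mutant band, reverse transcribe them, and amplify with divergent primers. Then I'll sequence the products and compare them with their substrates, checking for exon bases included or intron bases dropped.

If the boundaries agree, I'll write that I found no splice-site change. Folding would be my first guess, since this purified system offers little opportunity for base modification, but I won't have demonstrated it. Precedent is sparse, so the reads must decide. Today's annotation will just say "slower-migrating circle with a second band, cause not established."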